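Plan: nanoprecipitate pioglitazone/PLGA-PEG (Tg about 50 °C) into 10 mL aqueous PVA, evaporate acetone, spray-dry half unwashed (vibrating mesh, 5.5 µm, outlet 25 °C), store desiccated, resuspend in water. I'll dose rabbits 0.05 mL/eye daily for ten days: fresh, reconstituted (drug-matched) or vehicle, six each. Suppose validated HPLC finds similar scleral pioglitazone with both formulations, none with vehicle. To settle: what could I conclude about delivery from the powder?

The vibrating mesh makes droplets a few micrometres across, each drying to a grain containing many nanoparticles. Because the suspension is unwashed, the PVA stays in, forming a water-soluble matrix between them. Adding water dissolves that matrix and releases the particles.

Could drying fuse them, leaving me dosing large aggregates? That would mainly require softened polymer surfaces in contact. Evaporation keeps the droplets cool, and the 25 °C outlet is about 25 degrees below the stated Tg. Acetone, which would soften the polymer, is removed beforehand, and desiccated storage limits softening by moisture. PVA and the PEG coating also keep the cores apart. Substantial fusion is therefore unlikely. Besides, I am measuring delivery directly, so any clumping severe enough to spoil it would have appeared as lower scleral drug in the reconstituted group.

I could conclude that the powder, resuspended in water, delivers pioglitazone to rabbit sclera, reaching levels similar to the fresh suspension at the same dose after ten daily applications. The blank vehicle group shows that the HPLC signal comes from administered drug. Both formulations come from the same unwashed preparation, so the comparison fairly tests drying, storage and reconstitution.

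I would report the reconstituted-to-fresh concentration ratio with its confidence interval, since six rabbits per group could miss a modest difference. For the storage period and sampling time tested, the powder is a workable alternative to fresh suspension for scleral delivery.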